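Dear colleague,

Two faint bands above the expected pair on a PCR gel can look like a discovery. When long and short splice forms are copied together, however, their strands can pair into looped hybrids that run slowly. Amplifying the two purified products together recreates the bands. A preparative reaction, in other words, can supply forms that we then blame on biology.

That brings me to your proposal.

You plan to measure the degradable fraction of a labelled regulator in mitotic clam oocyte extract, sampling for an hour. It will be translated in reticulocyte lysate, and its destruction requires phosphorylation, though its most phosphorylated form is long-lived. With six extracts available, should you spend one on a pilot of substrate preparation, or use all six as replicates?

Your substrate also emerges from a reaction that can do more than its advertised job, and replicates will faithfully repeat any alteration. The translation is your PCR, and a persistent upper band may be your hybrid, although the change here is chemical and can be removed with an enzyme. Reticulocyte kinases can phosphorylate the new protein, and in frog extract this helps it reach a protected, hyperphosphorylated state. I can only suspect this in clam, but it would make your degradable fraction too small.

Run the pilot. Treat part of one translation with agarose-bound alkaline phosphatase at 37°C for half an hour, titrating until only the fastest band remains. Remove the beads on a desalting spin column, and desalt an untreated portion too. Follow both in the same extract. If the treated protein is lost more completely, prepare it that way for the other five. Otherwise, use it untreated.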